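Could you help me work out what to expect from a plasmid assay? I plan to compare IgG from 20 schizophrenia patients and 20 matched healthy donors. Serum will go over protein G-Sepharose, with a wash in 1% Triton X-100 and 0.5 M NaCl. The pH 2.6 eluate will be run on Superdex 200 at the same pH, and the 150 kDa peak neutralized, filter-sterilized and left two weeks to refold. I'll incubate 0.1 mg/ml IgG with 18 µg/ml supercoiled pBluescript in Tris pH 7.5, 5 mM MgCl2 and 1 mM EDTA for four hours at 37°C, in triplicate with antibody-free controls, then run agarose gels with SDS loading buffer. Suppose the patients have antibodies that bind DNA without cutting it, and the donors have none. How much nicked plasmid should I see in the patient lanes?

Let's start with what moves plasmid into the nicked band. We need a break in the backbone, and binding alone doesn't make one. Bound antibody could retard supercoiled DNA enough to resemble open circles, but the SDS in our loading buffer should strip it off before the run.

The more serious possibility is that a serum DNase travels with the IgG. One cut relaxes a whole plasmid, so traces matter, and anti-DNA antibodies could carry extra nuclease on bound chromatin, making the contamination specific to patients. Let's size that up. Serum contains roughly 10 mg/ml IgG and of the order of 10 ng/ml DNase I. With no separation at all, our reaction would contain about 0.1 ng/ml of the enzyme, which could plausibly nick visibly in four hours.

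Now we follow it through the purification. Protein G doesn't capture DNase I, and the detergent and salt remove loosely attached material. At pH 2.6, immune complexes largely dissociate, and we keep them apart while the column separates 150 kDa IgG from a nuclease of roughly 35 kDa. Even a rough hundredfold removal at each column leaves about 10 fg/ml, or less than one enzyme molecule per ten million plasmids. Our EDTA leaves about 4 mM free magnesium but ties up the trace calcium that DNase I needs for full activity. Appreciable nicking would therefore require unusually persistent carryover. Filter sterilization also makes microbial nuclease production during refolding unlikely.

So we should expect essentially no additional nicked plasmid in the patient lanes. They should match the donor lanes and incubated antibody-free controls, remaining mostly supercoiled with whatever open circle the preparation and incubation contribute, roughly 5–10% for a good preparation. Antibodies that only bind DNA should read as negative in this assay.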